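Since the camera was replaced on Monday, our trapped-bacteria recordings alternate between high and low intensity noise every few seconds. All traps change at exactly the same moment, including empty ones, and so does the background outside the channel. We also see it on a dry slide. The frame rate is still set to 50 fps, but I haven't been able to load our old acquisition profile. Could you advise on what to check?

The likeliest cause is an automatic setting on the new camera, particularly gain or exposure hunting between two levels. Synchronous changes that persist on a dry slide rule out your cells and fluidics.

Turn off auto gain, auto exposure and any automatic black level or noise reduction, then fix the readout mode and bit depth. Start with low gain and a 10 ms exposure, since 50 fps only limits exposure to about 20 ms without fixing it. Rebuild the profile by hand, as the old one may be incompatible.

The quickest test is to record 30 s with all light to the camera blocked, then 30 s of the dry slide, and plot each frame's mean and standard deviation. If switching persists in darkness with settings fixed, suspect electronics or processing. Save uncompressed, since compression can make noise pulse, then try another cable, port and power supply, and check whether the changes follow the cooling fan or a nearby heater. If it happens only with light, check for gain or exposure changes in the metadata, then for lamp flicker. Exposures of 10 ms on 50 Hz mains or 8.33 ms on 60 Hz cancel mains flicker.

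If it continues in the manufacturer's own software, send them the dark recording. Once it is fixed, recalibrate your motility thresholds and flag all recordings since Monday, because extra noise can score as movement.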